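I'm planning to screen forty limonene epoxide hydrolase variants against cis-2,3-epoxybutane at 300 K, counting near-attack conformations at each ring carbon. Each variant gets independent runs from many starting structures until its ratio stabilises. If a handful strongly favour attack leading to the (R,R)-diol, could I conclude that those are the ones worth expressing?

The usual objection is trapping in one starting pose, but your independent, converged runs cover that.

You are using an approach geometry to predict a finished reaction, and early indicators mislead when something later decides the outcome. For these counts, the known trouble comes with bulky or conjugating groups on the reacting carbons. With phenyl rings there, predicted handedness is about as good as chance, apparently because the important clashes and ring alignment appear only in the transition state. Such substrates call for comparing both transition states in a large DFT cluster.

Your carbons each carry just a methyl group and a hydrogen. There is no aromatic ring to align and little bulk to collide, and small aliphatic epoxides are where counting is a useful screen. So yes, treat that handful as your leading candidates. Rank them by their ratios, express the best, and measure the diol's enantiomeric excess as you normally would.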